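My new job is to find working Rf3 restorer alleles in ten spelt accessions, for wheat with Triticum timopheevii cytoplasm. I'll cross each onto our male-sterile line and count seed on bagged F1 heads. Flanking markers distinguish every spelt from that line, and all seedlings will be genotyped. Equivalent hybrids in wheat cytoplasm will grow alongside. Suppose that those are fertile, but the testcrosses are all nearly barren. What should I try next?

Stray pollen on the female would be the usual suspect, but genotyping will confirm that these are the intended hybrids.

Before ordering more accessions, I should notice that each allele would have had just one chance to show itself, in one type of hybrid. A negative from such a test belongs to the entire genotype. It can't separate a gene that doesn't work from one that works in other company.

Here each Rf3 allele would sit in a half-spelt nucleus, and the fertile controls would only show that the trouble depends on the cytoplasm. By moving on, I might throw away exactly what I was asked to find.

I know that this mistake is possible in Aegilops kotschyi cytoplasm. There, a nearly sterile F1 doesn't prove Rf(multi) weak or absent, because the same single dose can give a normal 2 or so seeds per spikelet after one backcross. Genetic background may contribute, but the cause is unknown and the evidence sparse. Whether Rf3 behaves that way is something I'd have to test.

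So my next move would be to pollinate the barren F1s with our maintainer, which keeps the cytoplasm. About half the progeny should carry the spelt segment, and the markers will find them. I'd bag their heads and score each plant beside its noncarrier sibs, the sterile line, wheat-cytoplasm controls and a known Rf3 heterozygote. That heterozygote sets my standard, since I can't borrow the kotschyi figure. If carriers alone approach it, I have a working restorer. If they stay barren, I'll backcross again and use a second sterile line before writing off the allele.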